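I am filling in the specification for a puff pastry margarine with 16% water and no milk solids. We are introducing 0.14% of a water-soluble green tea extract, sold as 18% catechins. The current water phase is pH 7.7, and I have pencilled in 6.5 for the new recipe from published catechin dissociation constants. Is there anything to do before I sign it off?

Measure the extract before signing, because 6.5 could be two or more units too high. Your calculation leaves out 82% of the powder, which may contain acid added to preserve the catechins. Ask the supplier about acidulants, then dissolve your lot in process water at 1.4 g/kg divided by 0.16, or about 9 g/L, and read the pH. Provisionally expect a little above 4, although that guide rests on just one product. Confirm by melting the margarine at 80 °C and reading its separated, cooled water beside an extract-free control.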